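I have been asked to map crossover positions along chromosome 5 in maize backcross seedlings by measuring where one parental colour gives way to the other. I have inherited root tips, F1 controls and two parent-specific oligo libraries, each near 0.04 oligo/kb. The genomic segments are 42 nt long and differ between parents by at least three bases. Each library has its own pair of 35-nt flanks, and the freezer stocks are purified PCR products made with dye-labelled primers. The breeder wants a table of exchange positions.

I should hybridize each library with four dual-labelled secondaries before measuring any boundaries. A crossover can only be placed between the last visible signal from one parent and the first from the other, so faint stretches will widen my intervals and could hide short segments.

My first instinct was one secondary per flank. But these stocks contain both strands, and both will bind, so half the flanks would go unused. Including the reverse complements lifts the average maximum from three dyes per strand to five. Some secondaries may anneal to each other, yet the net effect should still be brighter paint.

That means ordering eight 33-mers: each flank minus its innermost 2 nt, in both orientations, with the matching parental dye on both ends. I will premix each set at 10 µM, denature about 1 µL of each with the probes, and hybridize once, overnight at 37°C.

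The evidence for the gain is slim, so my F1 slides come first. I will compare zero, two and four secondaries per library at constant exposure and check cross-hybridization between homologues. Then I can tabulate crossovers, reporting any within oligo-free gaps as intervals.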